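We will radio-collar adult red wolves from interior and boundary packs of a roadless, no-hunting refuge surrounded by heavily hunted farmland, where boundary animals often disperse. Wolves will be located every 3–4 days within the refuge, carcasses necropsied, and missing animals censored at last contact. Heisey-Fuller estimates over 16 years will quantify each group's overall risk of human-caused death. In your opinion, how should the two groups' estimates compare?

Suppose the study ends by showing similarly low human-caused mortality in both groups, although boundary wolves were really killed much more often. The collars worked, searches ran on schedule and every recovered carcass was correctly diagnosed. The error would lie in the animals that never reached necropsy.

Heisey-Fuller estimates divide deaths from each cause by radio-days at risk, and assume that censored animals face the same subsequent risk as those still tracked. Here, tracking stops at the refuge edge, exactly where hunting begins. A wolf that enters farmland and is shot contributes its safe refuge days, then becomes a missing animal. Even a resident killed on a short excursion can vanish between fixes 3–4 days apart.

This bias would be minor if departures were rare or farmland were about as safe as the refuge, but neither holds. As a rough illustration, if 20% of boundary wolves leave annually and half are killed that year, about ten percentage points of annual mortality go unrecorded. That could easily exceed all human-caused mortality inside a roadless refuge without hunting. Interior wolves leave less often, so their estimate suffers less. Random collar failure, by comparison, mainly costs precision, and sixteen years of data cannot average away selective loss.

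The two estimates will therefore probably both be low and misleadingly similar, perhaps with a small boundary excess, even though the true overall risk is likely to be substantially higher for boundary wolves. As designed, they describe risk while inside the refuge. Estimating overall risk requires following wolves beyond it, using satellite collars or aerial searches with mortality signals and prompt carcass recovery, while retaining dispersers in their original group. Remaining disappearances should be reported by group, with estimates recalculated treating them as human-caused deaths to show how far the comparison could shift.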